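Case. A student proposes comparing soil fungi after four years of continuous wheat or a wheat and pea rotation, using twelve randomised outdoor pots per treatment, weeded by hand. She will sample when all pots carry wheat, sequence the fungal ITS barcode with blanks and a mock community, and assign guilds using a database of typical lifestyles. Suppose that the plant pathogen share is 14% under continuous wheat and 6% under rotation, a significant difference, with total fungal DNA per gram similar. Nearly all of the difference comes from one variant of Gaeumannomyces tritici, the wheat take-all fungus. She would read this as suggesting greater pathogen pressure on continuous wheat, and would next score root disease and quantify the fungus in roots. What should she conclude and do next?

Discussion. Let's see what else the rotation changes, and whether any of it could produce this pattern without more pathogen being present.

Peas might boost other fungi and so dilute the pathogen's share of reads. But going from 14% to 6% by dilution alone would need total fungal abundance to more than double, and fungal DNA per gram is similar. The current host cannot explain it either, because every pot carries wheat at sampling. Randomisation deals with position, while hand weeding avoids herbicide differences and limits grasses that could carry the fungus through the pea years.

Peas also change nitrogen supply, residues and the bacterial community. Those could affect the fungus or the plant's susceptibility, but they are part of what rotation does. They would complicate a claim that host absence alone was responsible, which she isn't making.

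Then there is the database. A typical lifestyle assigned to a whole genus can mislabel harmless fungi, and ITS does not always separate close relatives. Here, though, the difference rests on one variant assigned to a well-known wheat pathogen, which is known to build up under successive cereals and decline after a non-host crop. A harmless relative remains a small risk, but measuring disease is the natural way to expose it. The blanks and mock community cover gross contamination and technical bias.

Could the DNA overstate the threat? It might persist in dead roots left by the extra wheat crops. Prolonged wheat growing can also lead to take-all decline, in which antagonistic microbes suppress disease while the fungus remains. Both possibilities would undermine a claim of greater damage, but she only says the result suggests greater pressure, and her next measurements examine infection and damage in the roots themselves.

So I think her reading is sound, and I am fairly confident that the roots will support it. She should conclude that continuous wheat probably carries more take-all inoculum, naming that fungus as the source of the guild difference, and go on to score root disease and quantify it in roots as proposed.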